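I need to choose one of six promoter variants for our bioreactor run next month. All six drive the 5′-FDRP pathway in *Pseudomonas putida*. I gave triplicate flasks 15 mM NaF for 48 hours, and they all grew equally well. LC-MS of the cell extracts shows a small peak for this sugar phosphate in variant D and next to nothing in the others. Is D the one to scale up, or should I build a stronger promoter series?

Hold off on both, because you have probably ranked a small remnant of the product. Under these conditions, expect most 5′-FDRP in the medium despite its charge. Fluoride can injure membranes in cultures that grow well, and D may simply retain more.

1. Rerun the variants and collect supernatant, wash and pellet at 24 and 48 hours. Give the supernatant priority, with calibration reaching well below one micromolar.

2. Measure recovery by spiking each fraction, adding the pellet spike before extraction.

3. Calculate concentration times volume over recovery for each fraction, on a common culture volume. If a pellet is unquantifiable, carry it as a range from zero to the quantification limit.

4. Add the three amounts and divide by cell dry weight. Choose your variant on that number, allowing for the scatter between flasks.

5. At 24 hours, measure density-normalized propidium iodide staining with NaF, equimolar NaCl and no addition, including an empty-vector strain.

Staining can reveal damage, but it cannot separate leakage from export. Your ranking by total product holds either way.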